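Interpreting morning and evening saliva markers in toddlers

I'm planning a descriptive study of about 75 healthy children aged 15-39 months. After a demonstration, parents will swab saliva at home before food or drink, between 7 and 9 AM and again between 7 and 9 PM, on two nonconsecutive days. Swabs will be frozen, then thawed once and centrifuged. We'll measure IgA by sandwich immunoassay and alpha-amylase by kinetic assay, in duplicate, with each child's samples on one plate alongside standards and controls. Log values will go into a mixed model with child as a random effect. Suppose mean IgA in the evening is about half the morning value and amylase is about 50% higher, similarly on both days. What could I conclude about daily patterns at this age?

Let's start with what we have: two within-child differences, in opposite directions, repeated on separate days. Keeping each child's samples on one plate means that plate variation cannot reasonably produce them, and all samples get the same single thaw.

We should ask whether we are just seeing changes in saliva flow. Flow is low around waking, which concentrates IgA. Simple dilution would push both markers down together, so it cannot explain the whole pattern. It could still contribute appreciably to the IgA difference, since a doubling of flow would halve the concentration at constant output. That limits what we can say about secretion, but the concentration difference remains real. Weighing the swabs after a timed collection would help separate the two.

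Next we can consider feeding. Breast milk left in the mouth could raise morning IgA, and a recent dinner could raise evening amylase. To halve the typical IgA value between morning and evening, though, milk contamination would have to be widespread or extreme, which is unlikely at this age with sampling before food or drink. Meal effects on amylase are mostly short-lived. We can record the last feed and check that the ratios hold without the recently fed children.

So we can conclude that healthy children aged 15-39 months show a repeatable morning-to-evening difference, with IgA concentration about halving and amylase activity rising by about half. Those directions agree with the familiar adult pattern, and they mean that studies at this age should standardize collection time. We would report the geometric mean ratios with confidence intervals as group averages. Two windows do not locate the peaks or separate an internal clock from sleep and daily activity, but the descriptive finding stands.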